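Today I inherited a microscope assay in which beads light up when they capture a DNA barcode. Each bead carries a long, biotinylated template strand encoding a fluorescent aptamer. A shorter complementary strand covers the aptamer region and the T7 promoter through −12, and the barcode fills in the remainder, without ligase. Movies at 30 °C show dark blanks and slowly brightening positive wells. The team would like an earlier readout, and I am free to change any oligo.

Most people would first add more barcode and anneal for longer, assuming that the promoters are incomplete. Yet even perfect capture leaves these beads with a non-template nick at −12, which makes transcription markedly slower. A template nick at that position behaves much like an unbroken promoter, so my effort should go into swapping the strands' roles.

I'll tether a continuous non-template strand carrying the upstream docking arm, the whole promoter and the aptamer region. The template strand will cover the aptamer region and stop with its 3′ end at −12. The redesigned barcode will pair with the arm and supply the missing template bases. For testing, I'll add at least one barcode per gene.

Then I'll image both layouts alongside intact-promoter and barcode-free beads, matching the loading, transcript and enzyme batch. Since the aptamer reports RNA directly, I'll compare early slopes, as saturated overnight images could look identical. About twice the slope is a reasonable hope, but the evidence covers few constructs, and I need to measure the gain on beads.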